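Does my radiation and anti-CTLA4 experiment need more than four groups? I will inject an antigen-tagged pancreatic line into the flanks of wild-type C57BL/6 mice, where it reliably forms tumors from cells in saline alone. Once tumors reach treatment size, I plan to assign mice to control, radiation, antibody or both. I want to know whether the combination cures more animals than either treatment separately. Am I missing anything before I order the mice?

Your four groups are enough.

Extra controls become necessary when a line is rejected so often that people suppress immunity to get it started, for instance with a dose of anti-CD8 on inoculation day. In some models, a brief immune blockade at that stage prevents later cures by the very combination you are testing. With trafficking blockade, this happens even after blood counts return to normal. People using anti-CD8 therefore need undepleted treated controls and CD103 staining of tumor-specific CD8 cells as a precaution.

Your line grows reliably from cells in saline alone. The initial immune response is left intact, so your mice already are the undepleted animals that those people have to add. You have no reason to introduce depletion or to monitor recovery from it.

Run the experiment in the ordinary way:

1. Choose group sizes from the smallest difference in cure rate that you care about. Define a cure beforehand as no detectable tumor through a fixed follow-up period.

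2. Inject your usual cell number, using mycoplasma-free cultures at a consistent passage.

3. Randomize when tumors reach the planned size, balancing starting volumes and spreading treatments across cages. Size affects curability, so an imbalance could pass for a treatment effect.

4. Give isotype antibody to mice not receiving anti-CTLA4. Give unirradiated mice the same anesthesia and handling as irradiated ones.

5. Have someone blind to assignment measure tumors two or three times a week, and apply identical humane endpoints throughout.

6. Follow complete regressions long enough to catch regrowth, and account for every randomized mouse.

7. Compare the combination's cure rate with that of each single treatment, reporting confidence intervals along with survival and individual growth curves.

You can read the outcome as that regimen's performance in this model. Order the mice for the four groups you planned.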